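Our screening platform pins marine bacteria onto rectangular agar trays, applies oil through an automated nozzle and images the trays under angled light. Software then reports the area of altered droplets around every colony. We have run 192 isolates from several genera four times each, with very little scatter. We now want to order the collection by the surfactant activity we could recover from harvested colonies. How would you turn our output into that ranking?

You need one more measurement. Your software records how far each surfactant's effect extends, which favors soluble, mobile compounds. An active compound that remains at the colony can score low in all four runs, however precise the imager is.

Pin duplicate trays from at least three independent cultures and incubate them equally. Send one set through the oil nozzle, recording the distance from colony edge to zone edge. From the other, transfer each colony into 500 µL of sterile water and vortex for 10 seconds. Matching optical densities is reasonable if growth varies. Dispense 20 µL onto flat Parafilm, with water and 1% SDS on each sheet, and image each drop at one minute. These drops widen with activity without anything having to cross agar.

Order the collection by drop diameter and keep zone width as a separate measure of reach. The size of the bias is not established, so include the small-zone isolates and plot one readout against the other. Repeat any that conflict, bearing in mind that water may recover very hydrophobic compounds incompletely.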